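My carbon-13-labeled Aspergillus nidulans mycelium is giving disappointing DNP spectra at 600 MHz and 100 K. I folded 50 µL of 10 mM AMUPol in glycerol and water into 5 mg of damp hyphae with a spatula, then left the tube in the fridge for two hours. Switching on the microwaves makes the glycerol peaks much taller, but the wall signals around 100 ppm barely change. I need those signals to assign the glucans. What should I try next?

The glycerol response shows that your radical and microwaves work, so the AMUPol probably isn't getting into the dense wall. Extra soaking is unlikely to help. Use the same amounts, but grind the hyphae in the solution for 10–15 minutes in a small mortar, even if that feels rough. This can take wall enhancement from nothing to around thirtyfold, though that figure is not widely tested. Before starting your assignments, compare the 99–105 ppm intensities with microwaves on and off, and return to the mortar if they remain similar.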